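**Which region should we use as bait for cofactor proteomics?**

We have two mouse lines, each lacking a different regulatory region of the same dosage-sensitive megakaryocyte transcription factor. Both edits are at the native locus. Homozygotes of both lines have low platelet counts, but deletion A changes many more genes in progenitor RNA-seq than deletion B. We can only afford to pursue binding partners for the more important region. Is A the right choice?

**Best answer**

You cannot rank them until you know how much protein each line makes. If region B helps the factor restrain its own gene, B homozygotes could carry double or triple the usual amount. That would cushion their defect and could reverse your ranking. Low platelets do not rule this out, because compensation can be partial.

Start crossing carriers of each deletion to null heterozygotes now, since breeding is the slow step. Then measure the factor by intracellular flow in progenitors at the same stage, with an antibody whose epitope survives both deletions. For each homozygote and each deletion-over-null, use geometric mean fluorescence to get R = (mutant − null)/(wild type − null). Conditional knockout cells can supply the null value.

For each allele, take the genotype nearest R = 1 and redo the comparison with wild type. You might end up ranking A/A against B/null, which is fine. Include +/null to show what reduced dosage alone does, and then choose your bait.

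This behavior is known from just one factor, so yours may differ. If both homozygotes have normal protein, your present ranking stands.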